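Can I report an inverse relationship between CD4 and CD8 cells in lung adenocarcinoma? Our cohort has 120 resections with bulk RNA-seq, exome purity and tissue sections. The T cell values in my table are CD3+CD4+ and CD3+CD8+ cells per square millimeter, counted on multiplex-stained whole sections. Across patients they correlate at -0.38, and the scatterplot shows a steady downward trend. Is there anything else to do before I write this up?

Yes, you can report it, with the ordinary checks for a correlation.

A value like yours calls for suspicion when CD4 and CD8 are inferred from bulk expression by linear-scale least squares. There, a few genes with extreme tumor expression can push signal between two similar references. The response is to remove the union of each tumor's top signature gene and refit until r exceeds -0.3.

Your values are counts of stained cells. No expression fit produced them, so there are no genes to remove. They are also densities per area, which means they are not forced to sum to a fixed total.

Keep the subsets separate, show the scatterplot, and give r with its confidence interval and the number of patients. Describe how cells were classified and which tissue regions were scored. As usual, check that staining batch or a few unusual sections do not explain the trend. Call it an inverse association in this cohort, since a correlation alone cannot show that one population suppresses the other.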